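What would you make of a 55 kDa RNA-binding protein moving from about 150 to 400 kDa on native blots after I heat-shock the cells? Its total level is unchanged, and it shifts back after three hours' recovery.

My best bet is reversible recruitment into a stress-induced ribonucleoprotein complex, though 400 kDa is far too small for a stress granule itself. I'd test the possibilities in this order:

1. RNA holds the complex together. Treat lysate with RNase A (100 micrograms/mL, 15 minutes, room temperature) beside a mock sample, and look for collapse of the band.
2. Chaperones bind the partly unfolded protein. Incubating with 5 mM Mg-ATP should favor release from Hsp70.
3. It self-associates or gains other partners, perhaps through phosphorylation. Try phosphatase treatment and co-immunoprecipitation of two differently tagged copies.

If none settles it, compare immunoprecipitates from control, shocked and recovered cells by mass spec. Adding cycloheximide during recovery helps show whether the same molecules return to 150 kDa.

Disordered regions, common in RNA-binding proteins, can inflate apparent masses, though not in every protein or gel system. Check where the purified protein runs before fitting partners to either band.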